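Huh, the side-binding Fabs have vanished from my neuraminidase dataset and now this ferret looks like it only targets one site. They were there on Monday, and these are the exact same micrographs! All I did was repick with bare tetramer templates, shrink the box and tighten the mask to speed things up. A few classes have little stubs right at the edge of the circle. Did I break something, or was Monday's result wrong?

Monday's result is very likely right, and nothing is permanently broken. Those stubs are almost certainly your side-binding Fabs, cut off by the tighter mask or smaller box. A neuraminidase head is about 100 Å across and a Fab adds roughly 70 Å, so a tetramer decorated on opposite sides spans about 240 Å. Fabs pointing up from the head can still project inside a tight circle, which would explain the surviving site.

The bare templates may have compounded this by favoring undecorated particles and missing those whose outline is changed by side Fabs.

Here's how I'd get them back:

1. Re-extract Monday's coordinates in the original box, or one around 360 to 400 Å, with a mask of about 280 to 300 Å. Check the units, since boxes are usually entered in pixels and masks in ångströms. Rerun 2D classification, and the side Fabs should return.
2. Run the new picks with those same generous settings. If the Fabs come back in similar numbers, cropping was the whole problem. If they're still depleted, the templates contributed too.
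3. Use a blob or Laplacian-of-Gaussian picker for the final analysis, with a range of roughly 100 to 250 Å. Keep lopsided classes through the first cleanup, since they often contain the rarer Fabs.
4. Keep any 3D mask generous as well, because one made from bare neuraminidase will erase the Fabs again.

To get your speed back, bin the particles while keeping the wide field of view. A 384 Å box downsampled to 96 pixels gives 4 Å per pixel, which is plenty for negative-stain epitope mapping.

I'd only doubt Monday's result if you picked with Fab-decorated templates then and the side density fails to reappear with template-free picking. Real Fabs should have two lobes, attach at a consistent position and be visible on some raw particles.

If any other ferrets went through the faster settings, rerun them too, as they could have lost sites less noticeably.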